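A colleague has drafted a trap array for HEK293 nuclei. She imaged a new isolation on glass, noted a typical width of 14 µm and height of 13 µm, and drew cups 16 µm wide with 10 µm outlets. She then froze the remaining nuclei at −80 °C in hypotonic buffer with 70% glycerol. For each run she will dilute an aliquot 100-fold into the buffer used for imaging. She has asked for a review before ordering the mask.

Redraw the traps around thawed nuclei before placing the order. It is reasonable to expect glycerol to protect nuclei and then leave through their pores, but they can remain much smaller after this storage, even in their original buffer.

As a first correction, multiply width by 0.74 and height by 0.67. Her nuclei would then be a little over 10 µm wide and under 9 µm high. A typical one would barely exceed the outlet, and smaller ones could pass straight through. Cup clearance should be added only after this correction.

She should next obtain her own factors, because the evidence for these is narrow and the mechanism is unknown. They do not cover other media, fixed nuclei or nuclei frozen within cells. She can divide one isolation and measure at least 20 fresh and 20 thawed nuclei in running buffer on the device surface. Repeating this after her normal bench delay will show whether any recovery matters.

Width should be the average of the long and short optical axes. Height needs its own reading, from a calibrated stack or the difference between AFM contact on the nucleus and beside it, since adhesion causes flattening. Nuclei in flow may be rounder, so she should inspect those too.

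The layout should follow the thawed distribution. Widths can differ by several micrometres, so the outlets must retain the small nuclei, and a second cup size may help.

If she goes on to compression, each nucleus's half-width R and height h give its adhesive contact radius, √(R(2R − h)), for a two-plate model with adhesion. She should plot stiffness against size and compare it at matched storage, indentation and frequency. A fresh control will test whether shrinkage raises the modulus, perhaps twofold. A normal soft, viscous response at shallow indentation would not show that size was preserved.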